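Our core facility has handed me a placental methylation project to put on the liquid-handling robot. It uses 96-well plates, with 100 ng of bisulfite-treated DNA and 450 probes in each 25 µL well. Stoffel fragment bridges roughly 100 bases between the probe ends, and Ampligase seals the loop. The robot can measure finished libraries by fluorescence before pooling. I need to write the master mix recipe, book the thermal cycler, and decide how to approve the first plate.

Each library arises from whichever probes close, whether they hold the right insert, nothing, or a chimera. Fluorescence counts all of these, so I cannot approve a plate on brightness. Nor can I pick the mix from polymerase Km, since raising dNTPs can shrink the share of real inserts. Automation changes none of that chemistry.

I will program 50 nM dNTPs as the default, have the mix added preheated, and book 16 hours at 50 °C. A short, hot program would free the cycler but probably cost me inserts.

Low nucleotide has not helped in everyone's hands, so my first run will test it. Wells with the complete pool will get 5, 50 or 500 nM, at both 50 and 53 °C. After sequencing, I will divide insert-containing reads by total reads, treating fewer than five bases between arms as empty and checking for mixed arms. I will shortlist the high fractions and lock in the setting with the most targets at 20 reads. The project owner should plan on around half of this unbalanced pool being usable.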